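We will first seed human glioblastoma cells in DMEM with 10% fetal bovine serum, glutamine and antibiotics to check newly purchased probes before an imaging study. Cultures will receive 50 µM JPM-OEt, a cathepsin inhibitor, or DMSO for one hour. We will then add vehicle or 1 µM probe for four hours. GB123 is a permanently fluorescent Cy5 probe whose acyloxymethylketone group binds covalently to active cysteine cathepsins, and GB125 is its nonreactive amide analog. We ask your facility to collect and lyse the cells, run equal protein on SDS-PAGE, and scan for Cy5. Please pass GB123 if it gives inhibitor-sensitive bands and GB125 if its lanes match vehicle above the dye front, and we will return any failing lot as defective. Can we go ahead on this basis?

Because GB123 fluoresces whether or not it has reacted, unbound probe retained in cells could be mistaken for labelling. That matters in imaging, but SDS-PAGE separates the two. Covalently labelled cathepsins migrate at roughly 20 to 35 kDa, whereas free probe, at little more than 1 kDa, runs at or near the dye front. Requiring GB125 to match vehicle everywhere else assumes that nothing holds the dye without the reactive group. The cultures contain fetal bovine serum, so albumin, an abundant carrier of hydrophobic molecules, is the obvious candidate for an exception.

Denaturation would normally be expected to undo such binding, and nothing in the protocol predicts otherwise. Experimental results with this probe family point to a different outcome. The permanently fluorescent probes, including the inactive amide, commonly leave albumin brightly labelled at about 66 kDa on the gel. The mechanism is unresolved, the evidence is limited, and the intensity probably depends on how much serum accompanies the cells.

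The work should not proceed under the present rule, which would probably send back a good GB125 lot. Keep the experiment, but accept GB125 if it lacks the inhibitor-sensitive cathepsin bands seen with GB123 at roughly 24 to 35 kDa. One extra culture, washed and labelled without serum, should show whether a 66 kDa band comes from the medium.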